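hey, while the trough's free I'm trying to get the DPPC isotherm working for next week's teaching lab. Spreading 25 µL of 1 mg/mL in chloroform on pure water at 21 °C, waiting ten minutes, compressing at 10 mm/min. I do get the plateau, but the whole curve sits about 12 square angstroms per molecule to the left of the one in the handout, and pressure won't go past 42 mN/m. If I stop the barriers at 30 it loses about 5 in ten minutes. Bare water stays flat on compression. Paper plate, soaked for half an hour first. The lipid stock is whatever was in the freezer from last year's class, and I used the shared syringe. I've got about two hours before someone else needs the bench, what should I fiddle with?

Check for a leak first. Film escaping past the barriers would explain the left shift, the low ceiling and the pressure loss together, and bare water wouldn't reveal it.

- Spend the first half hour cleaning and reseating the barriers, with the rim dry, the trough level and the water 1 to 2 mm above the edge. Use hydrophilic Delrin barriers if you have them. Respread and hold at 30 mN/m, where you should lose only 1 or 2 in ten minutes.
- Next, swap the stock, since hydrolyzed DPPC also makes an unstable film. Make fresh 1 mg/mL or borrow a trusted solution. Evaporation alone would shift the curve right.
- Rinse the syringe ten times with chloroform before either run, and check for bubbles or a leaky plunger. Underdelivery shifts the curve left but wouldn't explain the decay.

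Also see whether the barriers simply run out of travel at 42. If so, spread more, keeping the starting area above about 100 square angstroms per molecule. A good run has a plateau near 5 mN/m and climbs past 55.

If it still fails, dust a little talc on the compressed film and watch where it escapes, leaving twenty minutes to clean up. For the class, you can compress faster and stop at 25 to 30, which still shows the transition.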